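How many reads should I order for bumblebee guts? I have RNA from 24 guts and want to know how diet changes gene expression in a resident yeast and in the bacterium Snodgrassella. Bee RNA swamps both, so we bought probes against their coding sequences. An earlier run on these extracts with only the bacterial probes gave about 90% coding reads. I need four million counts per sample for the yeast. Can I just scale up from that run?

Best answer: Most people would capture both organisms from one total RNA library and reuse the 90%. For a eukaryote, however, multimapping rRNA can survive capture in bulk, leaving only 20-30% of mapped reads countable, with scarce targets faring worst. Poly(A) selection beforehand gives about half.

Split each extract if you have enough. Capture the yeast from a poly(A)-selected library, provided your transcripts of interest have tails, and Snodgrassella from total RNA. Check that the baits match your counting annotation, screen them against target and bee rRNA, and drop genes overlapping rRNA from counts. Screening alone may not stop carryover.

Order reads = desired counts / (target-mapped fraction × coding fraction), plus an allowance for duplicates. If half your reads map to yeast, that is 4 million / (0.5 × 0.45), or about 18 million.

The evidence is thin and labs disagree, so pilot the gut with least yeast. Map to all three genomes together, retain multimappers, measure the target, coding, multimapping and rRNA fractions, and recalculate. Afterwards, subsample the final reads to confirm that gene detection plateaus.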